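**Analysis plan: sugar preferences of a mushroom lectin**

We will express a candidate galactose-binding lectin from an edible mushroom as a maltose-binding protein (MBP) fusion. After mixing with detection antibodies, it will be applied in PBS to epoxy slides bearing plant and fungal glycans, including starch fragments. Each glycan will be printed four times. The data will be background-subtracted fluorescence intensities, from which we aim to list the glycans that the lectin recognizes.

**Binding conditions.** Slides used to call ligands will be probed in 10 mM maltotriose. The customary 10 mM maltose leaves some MBP signal on maltotriose and longer maltodextrins, which would put false starch-related ligands on our list. Maltotriose removes the visible tag signal.

Fusion and antibodies will stand for 15 minutes on ice in PBS, pH 7.4, with 0.1% BSA and the competitor before application. Washes will contain 1 mM maltotriose, a working choice because the best wash recipe is unsettled.

**Controls.** MBP alone will be run with and without maltotriose, at the molarity of the fusion and with identical detection. We expect maltodextrin spots to be bright without competitor and blank with it. Any that remain visible will be excluded from analysis.

**Scope.** Maltotriose could inhibit real recognition of glucose or α-glucans, so any test of that specificity will use MBP-free lectin without competitor.

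**Calling rule.** A glycan will enter the ligand list only if all four spots are positive with the fusion and it is negative in the maltotriose-blocked MBP control.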